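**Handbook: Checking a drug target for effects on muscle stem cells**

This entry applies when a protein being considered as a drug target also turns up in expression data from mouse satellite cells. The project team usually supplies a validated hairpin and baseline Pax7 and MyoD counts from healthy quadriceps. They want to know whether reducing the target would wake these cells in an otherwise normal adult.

1. Give Pax7-CreERT2;Rosa26-LSL-tva mice tamoxifen, so satellite cells display the RCAS receptor.
2. Wait three days, then inject concentrated mCherry/shRNA RCASBP(A) by tail vein daily for three days. Repetition can yield scorable labeling despite the vector's preference for division.
3. Leave muscle uninjured, because damage itself activates cells.
4. Score three weeks later. Scrambled controls should exceed 95% Pax7+ and stay below 5% MyoD+ among labeled single cells, making extra MyoD and fiber labeling interpretable as lost quiescence.
5. Confirm adequate labeling in a pilot before scaling up, because success differs between laboratories.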